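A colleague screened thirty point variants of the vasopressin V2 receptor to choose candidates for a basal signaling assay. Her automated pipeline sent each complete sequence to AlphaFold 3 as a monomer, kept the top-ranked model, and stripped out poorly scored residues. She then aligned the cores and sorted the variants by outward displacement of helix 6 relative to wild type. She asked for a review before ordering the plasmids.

Predicting everything and discarding uncertain residues is customary, but those residues have already influenced the coordinates that remain. Here, the flexible C-terminal tail may have settled into the transducer-binding pocket and held helix 6 outward. A variant could top her list simply because its one retained model had the tail inside.

The order should wait for a rerun on tailless sequences. She should recover the raw predictions and see whether high rank coincides with an occupied pocket, since the size of this effect is not established. She should then give wild type and all variants a common endpoint immediately following helix 8. A pilot should show that the helix stays intact and that the exact endpoint matters little.

For each sequence, she should keep all five models from each of 20 seeds and compare displacement distributions. Variants that still shift relative to the shortened wild type are reasonable candidates, while shifts confined to the original sequences point toward the tail. The predictor may also miss real mutation effects, so her signaling assay must decide which variants are constitutively active.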